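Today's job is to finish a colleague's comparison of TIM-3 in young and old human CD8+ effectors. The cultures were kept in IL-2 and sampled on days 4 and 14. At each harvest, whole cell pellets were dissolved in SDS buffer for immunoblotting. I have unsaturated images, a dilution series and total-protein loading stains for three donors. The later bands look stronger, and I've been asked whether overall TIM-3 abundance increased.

These samples are whole-cell lysates, so the bands already include TIM-3 from both the surface and the interior. I would worry about the direction if the numbers came from staining intact cells, because older effectors can hold much of the protein beyond the antibody's reach. Lysis removes that blind spot, and ordinary densitometry will do. I'll subtract background, check linearity against the dilution series, normalize to loading, and divide day 14 by day 4 for each donor. If the ratios are consistently above one, I'll report an increase.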